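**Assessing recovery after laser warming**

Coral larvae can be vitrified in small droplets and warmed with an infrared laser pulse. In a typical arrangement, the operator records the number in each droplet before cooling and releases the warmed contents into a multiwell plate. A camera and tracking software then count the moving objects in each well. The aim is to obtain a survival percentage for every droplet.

A track does not necessarily represent one original larva. Vitrified larvae can apparently fracture into pieces with normal shape and swimming, and the software will count each piece. Evidence for this is limited and comes from mesh cooling, so check droplets directly by measuring body size.

At 24 hours, accept only tracks showing forward travel by normally shaped bodies. Next, image about 100 randomly selected swimmers and 100 untreated larvae of the same batch and age. Use a stage micrometer and shallow wells with a flat meniscus. Include larvae given cryoprotectant alone to detect shrinkage from the solution.

Fit an ellipse to each outline and compute V = (4/3)πb²c, where b and c are half the long and short axes. Volume matters because a body just 20% smaller in every dimension has lost about half its bulk.

Compare the distributions, and report accepted swimmers as a percentage of larvae loaded, together with the treated-to-control median volume ratio. Where volumes have fallen substantially, label that percentage swimmer yield. Whole-larva survival may be much lower.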